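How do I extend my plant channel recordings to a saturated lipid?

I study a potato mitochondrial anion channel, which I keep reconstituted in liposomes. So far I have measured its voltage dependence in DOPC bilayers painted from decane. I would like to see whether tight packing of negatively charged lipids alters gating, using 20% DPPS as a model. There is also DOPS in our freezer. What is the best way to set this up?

Hydrated lipid can assemble into a bilayer with help from decane even if it will not dissolve in that solvent. This matters because DPPS makes a poor painting solution, giving failed or DPPS-depleted membranes. Your DOPS is a useful control, but its unsaturated chains cannot supply tight packing.

Disperse 18.9 mg of DOPC and 4.5 mg of DPPS in 1 mL of pure water. Blend 5 µL with 1 µL of channel liposomes, cover the aperture with the drop and give the horizontal cup an hour under vacuum. Install it immediately and add buffer inside. The residue will block the opening, so push firmly on the cup's top to force some buffer out. Add buffer outside, reseal using a brush wetted with lipid-free decane and rinse away loose material. Follow thinning by capacitance.

This procedure comes from SNARE work, and your channel might be damaged by drying. Try it with DOPC alone and check conductance and gating against your existing records. Then use it for every composition. Some decane remains, and a tight seal does not tell you the DPPS content.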